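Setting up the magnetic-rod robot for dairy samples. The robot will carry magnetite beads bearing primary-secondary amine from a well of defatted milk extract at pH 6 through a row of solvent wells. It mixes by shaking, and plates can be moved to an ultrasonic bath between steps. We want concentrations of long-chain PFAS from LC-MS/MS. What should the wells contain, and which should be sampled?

Most people would program a methanol wash and sample only a later well of ammoniated methanol. With sonication, that wash carries off PFAS, as do acetonitrile and acetone.

1. Transfer loaded beads into 2 mL of plain acetone and sonicate for 30 seconds, because this elutes enough to quantify.
2. Save every well, including the loading liquid. Neither complete release nor elution by shaking alone is established.

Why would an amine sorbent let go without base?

The cause is unsettled. Binding may be partly hydrophobic, and acetone may weaken it. The release itself is known to happen.

3. Run spiked milk and a blank through the program. Add labelled standards only to the collected liquids, since earlier addition hides losses.
4. Compare each well with the spike, allowing for the share of extract loaded. If much is unbound or missing, trace that first, because changing the sampled well will not fix it.
5. Analyse the acetone routinely, and include any other wash or basic eluate that holds much.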